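A microbiologist would naturally assume that a blank lane on a gel containing bacterial walls means no wall-cutting enzyme. But a band appears only when wall material is lost, and a tightly linked wall probably stays put after limited cutting. The test asks for more than activity, so weak enzymes slip past.

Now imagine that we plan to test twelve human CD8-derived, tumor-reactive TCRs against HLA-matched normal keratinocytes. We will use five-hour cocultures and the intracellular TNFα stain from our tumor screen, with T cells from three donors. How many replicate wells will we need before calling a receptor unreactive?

Before calculating, ask whether recognition must produce this signal at all. Repetition reduces noise, but cannot supply a downstream step that never happens. Recognition is our cutting, and TNFα our cleared band. We could measure a blank very precisely and advance a self-reactive receptor.

With mouse TCRs on normal splenocytes, TNFα can be marginal while CD107a degranulation is clear, probably because degranulation needs less antigen. For keratinocytes that is a suspicion, so run a pilot. Titrate a known peptide onto them with its matching TCR, and see whether CD107a detects lower doses. Add its antibody as the cells meet. Then set replicate numbers from the variation near the detection limit, carry both markers into the counterscreen, and let no number of TNFα-negative wells clear a receptor by themselves.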